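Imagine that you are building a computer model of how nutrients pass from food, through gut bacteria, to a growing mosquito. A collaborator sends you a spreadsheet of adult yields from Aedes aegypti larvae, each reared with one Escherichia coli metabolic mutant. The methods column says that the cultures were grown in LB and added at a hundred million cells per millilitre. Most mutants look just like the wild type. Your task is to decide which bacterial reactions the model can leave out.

Look at that inoculum. So many broth-grown cells probably deliver nutrients that bacteria would otherwise make from the diet, and more replicates cannot undo that. Before dropping reactions, have the mutants and parent compared at about 10³ and 10⁸ CFU/mL, checking that the parent works at both. Count bacteria in the water and larvae. If adults decline only at the low dose, despite normal counts, keep the pathway. Drop it only if the low-dose confidence interval excludes a meaningful loss. Such masking is established only for fatty acid degradation, so test each pathway.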